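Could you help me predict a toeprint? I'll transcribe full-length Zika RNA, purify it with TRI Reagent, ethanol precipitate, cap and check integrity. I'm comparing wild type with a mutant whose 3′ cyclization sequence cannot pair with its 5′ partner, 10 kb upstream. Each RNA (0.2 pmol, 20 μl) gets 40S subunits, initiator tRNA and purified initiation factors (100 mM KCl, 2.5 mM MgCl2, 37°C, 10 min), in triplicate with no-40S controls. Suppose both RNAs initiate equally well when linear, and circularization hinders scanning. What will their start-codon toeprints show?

The predicted difference requires wild-type RNA to be circular when the ribosomes arrive. Cyclization is held only by base pairing, and TRI Reagent contains guanidinium thiocyanate and phenol, which disrupt RNA structure as well as removing protein. After precipitation and redissolving, local hairpins form quickly, including the terminal structures that compete with cyclization. Partners 10 kb apart meet much less readily and must then displace those structures. Ten minutes at 37°C in 2.5 mM magnesium is unlikely to reverse much of this trapping, and an integrity check cannot reveal it.

The effect is large enough to matter. Even if circularization blocked initiation completely, half the wild-type molecules would need to be circular to give a twofold difference. A circular fraction of a tenth would leave about 90% of the mutant signal.

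The likeliest result is therefore similar toeprints for both RNAs, about 15–17 nucleotides downstream of the A of the start codon, because both are mostly linear. That would not show that circularization is harmless. A useful comparison needs non-denaturing purification, such as size exclusion, including after capping, or a validated refolding step, with end pairing confirmed by structure probing. Wild type that is demonstrably circular should then give the weaker toeprint.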